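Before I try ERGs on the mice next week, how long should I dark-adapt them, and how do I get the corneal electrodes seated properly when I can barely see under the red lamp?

Dark-adapt them overnight, about 12 to 16 hours, for dependable scotopic responses.

For the electrodes, use a dim red headlamp and magnifiers, or an infrared camera if you still can't see. Position the holders beforehand, and rehearse on one mouse in room light on an earlier day.

Once the mouse is anaesthetised on a 37°C pad, apply 1% tropicamide and topical anaesthetic, wait five minutes and wick away the excess. Add a small drop of hypromellose, brace your hand and advance the electrode until it just touches the central cornea. Lighting from the side makes the meniscus glint on contact.

Check impedance, baseline noise and one dim flash. If the eyes differ markedly, rewet and reseat the weaker side. Keep both corneas moist throughout, since drying quickly clouds the lens.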